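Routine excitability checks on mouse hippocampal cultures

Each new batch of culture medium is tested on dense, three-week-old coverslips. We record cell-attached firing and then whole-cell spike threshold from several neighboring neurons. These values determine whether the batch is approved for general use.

1. Approach gently, because sealing can mechanically launch a calcium wave that leaves neighbors more excitable for minutes, even with bath-filled pipettes.
2. Wait 10 minutes (minimum 5) after sealing before measuring anything nearby, including cell-attached firing. Earlier readings can overstate excitability.
3. Restart the countdown after every attempt, since failures also stimulate cells.
4. Never shorten the wait because input resistance looks stable. It stays constant in affected cells.
5. Confirm that firing and threshold have settled by then, because this timing comes from limited rat cortical data.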